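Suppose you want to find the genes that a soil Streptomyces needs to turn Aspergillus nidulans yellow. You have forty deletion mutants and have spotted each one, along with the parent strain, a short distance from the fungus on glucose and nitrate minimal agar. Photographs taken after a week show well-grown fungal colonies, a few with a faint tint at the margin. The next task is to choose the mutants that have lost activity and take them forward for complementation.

First repeat the screen with a sparse fungus. Even minimal agar supports mycelium so dense that induction barely shows, possibly because each cell receives too little inducer. Active mutants can therefore look inactive.

Pour agar without added carbon or nitrogen, cut two 15 mm wells, fill each with one organism's nutrient agar, and inoculate these plugs. Score the thin hyphae spreading towards the bacterium. Support for this layout is qualitative and comes from one pairing, so choose mutants only once the parent induces clear colour and the fungus alone stays uncoloured.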